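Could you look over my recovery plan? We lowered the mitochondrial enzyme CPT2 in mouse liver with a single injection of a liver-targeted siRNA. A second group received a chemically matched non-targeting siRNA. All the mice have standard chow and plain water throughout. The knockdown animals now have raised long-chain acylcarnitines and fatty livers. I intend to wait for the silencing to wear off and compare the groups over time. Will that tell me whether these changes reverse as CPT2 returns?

Yes, it will. Recovery designs become ambiguous when knockdown is ended by stopping doxycycline. That also lifts a brake on mitochondrial translation, which may matter only to deficient animals, so healthy controls and a genotype × withdrawal test cannot isolate the protein's contribution. The remedy there is an shRNA-resistant transgene at near-normal levels under continued doxycycline, with withdrawal as a comparison. Reports of that sensitivity are few and inconsistent, so if you ever adopt such a system, test the drug in independently depleted mice.

Your animals have unmedicated food and water from start to finish, so you have no such drug to remove. Proceed as you intended.

1. Assign mice from both groups randomly to collection dates spanning deep knockdown, early return and full return.
2. Keep feeding status and sampling hour consistent, since both affect your readouts.
3. Measure liver CPT2, liver triglyceride and plasma acylcarnitines at every date.
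4. Test the group × time interaction and report the remaining differences with confidence intervals.

If the abnormalities fade as CPT2 rises, your interpretation is supported.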